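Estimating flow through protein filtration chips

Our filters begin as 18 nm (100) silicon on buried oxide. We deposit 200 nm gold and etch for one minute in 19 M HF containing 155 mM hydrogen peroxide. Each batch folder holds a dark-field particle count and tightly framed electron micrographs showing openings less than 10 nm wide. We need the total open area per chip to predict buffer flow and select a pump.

Narrow openings like these can arise when gold moves sideways, carving slits up to micrometers long. At 155 mM peroxide this happens despite the large HF excess, probably because the oxide blocks descent while oxidant remains plentiful. Assuming one circle per particle could greatly underestimate flow.

1. Survey SEM fields several micrometers across, because close-ups hide slit length.
2. Remake slotted batches with fresh water, 49% HF and 30% H2O2 (160:320:1 by volume), because roundness requires about 20 mM peroxide in concentrated acid.
3. Shield backside oxide, which HF attacks, and etch for 60 seconds. Use 10–20 µL and full HF precautions, since small splashes can kill.
4. Inspect a spare chip, since support for this recipe is only qualitative. If slits persist, halve the peroxide at constant HF.
5. Count circular oxide undercuts by differential interference contrast, because these mark round through-pores.
6. Measure pore diameters D by TEM, expecting 4–5 nm. Multiply the undercut count by the mean of πD²/4 to obtain the area for your flow model.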